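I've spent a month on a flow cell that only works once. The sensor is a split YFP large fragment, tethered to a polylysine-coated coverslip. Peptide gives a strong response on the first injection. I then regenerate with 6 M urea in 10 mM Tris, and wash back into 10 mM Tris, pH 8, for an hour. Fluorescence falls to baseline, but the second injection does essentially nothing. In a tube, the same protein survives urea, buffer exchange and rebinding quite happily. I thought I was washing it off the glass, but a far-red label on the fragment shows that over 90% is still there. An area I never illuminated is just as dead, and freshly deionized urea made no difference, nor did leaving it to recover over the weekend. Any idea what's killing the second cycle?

My best bet is the polylysine. Removing the peptide exposes a pocket whose surrounding negative residues can stick to the positively charged surface, blocking rebinding or refolding even if the protein's net charge is small. Urea doesn't screen charge, and 10 mM Tris barely does, so the protein would stay present but dead while behaving normally in a tube.

The other candidate is aggregation between crowded neighbors, or, if you attach through lysines, too many tethers to allow refolding. Try these in order, using fresh coverslips because the damage may be permanent:

1. Add 1.0 to 1.25 M NaCl to both the urea and the refolding wash, then return to assay buffer containing 150 mM. Alternatively, strip with 6 M guanidinium chloride and wash into the same high salt. Recovery points to electrostatic sticking. Your surface may have a different optimum, so test 0.5 to 1.5 M in 0.25 M steps for the best ratio of signal with and without peptide. The low end may screen too weakly, and the high end can leave a bright blank. Watch the far-red signal, since salt can release adsorbed polylysine.

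2. Load tenfold less protein. Better recovery per unit of far-red signal points to crowding.

3. Include peptide as the urea washes out. If that restores fluorescence, the chromophore is intact and the empty fragment is getting trapped during refolding.

If salt helps only partly or not at all, move to PEG-passivated glass with a single terminal tether, such as a unique cysteine on maleimide-PEG. That is probably the better long-term surface anyway. Meanwhile, give a dead coverslip guanidinium followed by peptide in high salt, since a rescue would be a quick answer.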